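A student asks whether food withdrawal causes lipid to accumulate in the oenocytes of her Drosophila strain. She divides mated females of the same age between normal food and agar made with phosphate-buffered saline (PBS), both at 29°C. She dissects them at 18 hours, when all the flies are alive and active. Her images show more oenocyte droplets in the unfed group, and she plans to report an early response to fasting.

**1. When does PBS agar give a misleading picture of starvation?**

It misleads when time to death is read as the time that energy reserves can last. Flies can die on PBS sooner than their stores require, which also hides lipid changes arising after about day five. Such questions call for 2% agar with the salts, trace metals and buffer of the chemically defined holidic diet, which supports longer survival.

**2. Which fact decides whether that concern applies here?**

She collected every fly alive and active at 18 hours. Early death has neither cut her observations short nor left her with a selected set of survivors. Her question concerns an acute response, for which PBS agar is suitable.

**3. How should she proceed?**

She should keep her medium and analyse the images as planned. She can measure droplet area relative to oenocyte area while blind to treatment, average within each fly, and compare the groups across replicate vials. Her report should state the duration, medium, strain, sex and temperature.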